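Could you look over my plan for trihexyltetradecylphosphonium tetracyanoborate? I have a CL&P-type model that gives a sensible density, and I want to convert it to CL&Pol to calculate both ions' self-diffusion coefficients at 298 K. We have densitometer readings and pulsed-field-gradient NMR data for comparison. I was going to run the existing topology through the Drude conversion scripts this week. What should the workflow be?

Replace the anion charges before converting. The customary CHELPG charges can behave reasonably in CL&P, yet make tetracyanoborate aggregate once it is polarizable, slowing both ions roughly four- to sevenfold.

1. Export the optimized anion's wavefunction and calculate atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn. Take the corrected values.
2. Average equivalent atoms and enforce q_B + 4q_C + 4q_N = −1, without charge scaling.
3. Put these in the topology, then add Drude particles, so each core and its Drude sum to the ADCH value.
4. Scale Lennard-Jones well depths for cation–anion pairs only, and confirm this in the generated coefficients. Scaling like-ion pairs too lowers the density and makes diffusion about ten to twenty times too fast.

Before production, compare density and diffusion with your measurements. Also check whether close contacts in the anion–anion radial distribution function have grown relative to CL&P. If you see clustering and slow motion, rerun with only the anion charges changed. These checks matter because support for the recipe is limited to a narrow set of phosphonium salts at room temperature.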